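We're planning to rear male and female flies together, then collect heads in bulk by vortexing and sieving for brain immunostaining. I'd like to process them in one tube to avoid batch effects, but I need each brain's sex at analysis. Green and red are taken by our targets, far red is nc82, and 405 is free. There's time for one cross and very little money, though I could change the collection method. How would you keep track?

I'd pool them and read sex from nc82. Males have a visibly thicker arch above the central complex, ring around the mushroom body peduncle, and junction between the two. With practice and good staining this can be nearly error-free, provided sexual differentiation is normal.

1. Collect on ice, since freezing for sieving damages morphology.
2. Fix for identical times, then pool, allowing two to three days per antibody step at 4°C.
3. Learn the features on known-sex slices at matching depths, then test yourself blind on fresh brains.
4. Call sex with the target channels hidden.

If you make more than occasional errors, sex flies at collection and snip one optic lobe's tip in one sex. Pilot ten brains, swap the marked sex between replicates, and crop for blind scoring. For intact lobes, leave the nerve cord on one sex, or use two mesh baskets in one well. Anti-Sxl in 405 is tempting, but the usual antibody is mouse, like nc82, and that channel is dim at depth.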